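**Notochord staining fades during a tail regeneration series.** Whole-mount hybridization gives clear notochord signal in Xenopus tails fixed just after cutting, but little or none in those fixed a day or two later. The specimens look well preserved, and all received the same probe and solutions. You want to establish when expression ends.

The usual practice is to treat every tube alike and stop when the strongest looks ready, which tunes the assay to the easiest specimen. A fresh cut lets reagents into the notochord. Once epithelium seals that cut, real expression can go undetected.

**Remedy.** Optimize on healed tails. Start with proteinase K at 10 µg/mL and room temperature, adjusting until the notochord stains without loss of blastema or wound epithelium. For day-one and day-two material, use a 15-minute digestion, 10-minute washes in PBS with 0.2% Tween, and roughly 24 hours in BM Purple with levamisole. Cut development short if sense controls darken. Include fresh stumps as positives under both the old and new conditions.

**Verification.** A sense probe cannot expose failed entry. Test access with intact tadpoles whose tails you cut after fixation, and confirm any disappearance by applying probe to sections.

**Caution.** Support for these times is qualitative and narrow, and abundant transcripts may need less development. Access may remain unequal, so paler staining need not mean less RNA.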